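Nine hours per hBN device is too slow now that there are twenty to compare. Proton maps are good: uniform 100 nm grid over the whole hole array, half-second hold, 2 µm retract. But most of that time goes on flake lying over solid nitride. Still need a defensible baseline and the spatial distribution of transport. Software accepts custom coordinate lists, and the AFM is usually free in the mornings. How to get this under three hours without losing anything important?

Use the morning AFM to locate the holes and wrinkles, then run a coordinate list that keeps the 100 nm grid over the holes and any wrinkles joining them, and samples the remaining nitride sparsely. Aim for a quarter of your current points, which takes about 2 hours 15 minutes and leaves time for alignment.

1. Image each array in tapping mode after polymer coating, which creates wrinkles. Record hole positions, wrinkles, tears and flake edges.

2. Register the image to the pipette stage using short crossed line scans over three widely separated active holes, and check against a fourth. Use landing heights if the current contrast is weak.

3. Cover every hole plus a margin of about 300 nm, wider if alignment error or drift demands it. Choose by geometry and include quiet holes, so the distribution stays unbiased. Add narrow strips along wrinkles that reach any hole. On monolayer hBN these can carry real current out over the nitride, probably through water beneath them, so check your existing maps for how far to follow them.

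4. Take 200 to 300 baseline points on flat supported hBN, clear of wrinkles and rims, spread across the array and interleaved through the run. Add a few transects running out from the rims and across other wrinkles to catch transport beyond the holes.

5. Finish each hole before moving on, and recheck one rim every half hour for drift.

Keep the half-second hold, bias and pipette size unchanged so your existing maps remain comparable. Before running anything, apply the proposed mask to one of those maps. If the baseline, its spread, the current per hole and any active lines survive, you have your justification for the method.

If it is still too slow, time a single hop, since the approach may cost more than the hold. Where the AFM shows a flat surface, try a 1 µm retract, checking that the meniscus breaks every time. If the holes alone exceed your budget, map a random subset at 100 nm and the rest at 200 nm, accepting that the coarser maps can miss small hotspots.

When the AFM is busy, an optical image and the known array pitch will locate the holes, with a wider margin. Follow up any active line leaving that margin.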